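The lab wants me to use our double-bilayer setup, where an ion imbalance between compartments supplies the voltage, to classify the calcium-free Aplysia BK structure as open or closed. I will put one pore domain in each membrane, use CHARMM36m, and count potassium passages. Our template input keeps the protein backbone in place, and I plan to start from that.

Changing the voltage source does not change what the template does to the helices. Restrained, this pore conducts as though open. Freed, it shrinks slightly, largely dewets and passes roughly tenfold less current, while a freed open pore still conducts.

I will edit the template to end restraints at 50 ns, relax for 200 ns with no charge imbalance, and only then impose voltage, keeping lipids out of the cavities throughout. An open structure gets identical treatment. I will classify the pore by comparing unrestrained currents at matching voltage and polarity.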